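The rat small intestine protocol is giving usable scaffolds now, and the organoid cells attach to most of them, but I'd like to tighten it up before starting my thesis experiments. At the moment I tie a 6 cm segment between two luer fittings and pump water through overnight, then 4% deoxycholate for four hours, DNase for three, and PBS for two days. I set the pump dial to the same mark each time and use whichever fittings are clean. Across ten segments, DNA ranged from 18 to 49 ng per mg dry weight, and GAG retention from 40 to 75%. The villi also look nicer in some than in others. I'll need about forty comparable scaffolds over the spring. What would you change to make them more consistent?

I'd start by controlling the flow and pressure each segment sees. The same dial mark delivers different flows as tubing wears, and different fittings change the back pressure, which can distend the gut and damage villi. Your DNA values all meet the usual 50 ng/mg benchmark, so I'd keep the chemistry.

Buy one size of barbed fitting, cut standard tubing lengths, and calibrate before each run by weighing the outflow. Measure what your current mark delivers and adopt that, reducing it if segments balloon. Mount them submerged, with the same slack and outlet height, and clear any bubbles. A vertical tube on a T-piece at the inlet makes a cheap pressure gauge.

Next, fix the times and temperatures, since both affect GAG loss. Make "overnight" a set period, such as 16 hours at 4°C, and run the deoxycholate at a consistent room temperature. Rinse it out thoroughly before the DNase, since it can gel with salt or cold. Buy one lot of each reagent for the spring, and dose DNase by activity from single-use aliquots, with magnesium and calcium in the buffer.

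The tissue itself may explain the nicer villi, because they shorten toward the ileum. Take jejunum a set distance from the ligament of Treitz, from rats of the same age and sex, and flush it promptly and gently. Fix an untreated ring from each segment so you can tell starting differences from processing damage.

Try this on six segments from three rats, assaying duplicate pieces to see how much scatter is just measurement. If GAG still varies widely, compare three hours of deoxycholate with four, checking that DNA still passes.

Then make about fifty to allow for rejects, with acceptance limits set beforehand, and spread each rat and batch across your experimental groups. Take quality control samples away from the ties, where crushed, poorly perfused tissue can mislead you.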